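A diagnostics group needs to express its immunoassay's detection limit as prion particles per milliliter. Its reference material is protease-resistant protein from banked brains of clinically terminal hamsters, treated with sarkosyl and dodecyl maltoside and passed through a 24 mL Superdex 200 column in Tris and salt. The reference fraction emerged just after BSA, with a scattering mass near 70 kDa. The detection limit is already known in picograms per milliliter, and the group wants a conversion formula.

Most people would insert 70,000 g/mol into N = c × A / M, where c is grams per milliliter and A is Avogadro's number. Because N varies inversely with M, this overcounts about thirtyfold if the particles actually weigh 2 MDa.

Consider where M came from. Elution measures size only without adsorption. Prions in detergent-free buffer apparently bind the matrix until micelles arrive, so they inherit the micelles' position. Scattering, in turn, sums over everything present. Micelle concentration equals (total detergent − critical micelle concentration) / aggregation number and may be ten thousand times the particle concentration. Both readings can therefore reflect micelles, and M must come from outside the column.

The procedure follows from this.

1. Since position is ambiguous, assay from before the void to well past the micelles, using only volume labels.
2. Since detergent scatters, inject a matched blank and withhold any mass assignment that it reproduces.
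3. Since continuous detergent should reduce sticking, rerun with both detergents in the buffer. Elution around 9–13 mL suggests adsorption without demonstrating reassembly.
4. Since sedimentation needs no matrix, rely chiefly on sucrose velocity gradients of load and peak, with monomer and size standards. Include one containing detergent, and match sample density to the top to prevent interface reaggregation. Small oligomers barely enter.
5. Since large particles should be retained, assay before and after 300 kDa ultrafiltration. Membrane adsorption makes losses merely supportive.
6. To approximate M, spin sample and standards without a gradient at several forces for equal times. Locate the force giving a top-to-bottom supernatant concentration ratio of 0.5, then extrapolate the standards' fit of log mass against log force. Elongation and lipid probably bias M low, and hence N high.

Terminal-brain particles mostly range from hundreds of kilodaltons to megadaltons, whereas early or in vitro amplified material can be mainly small oligomers. Evidence across labs is mixed, so measure this batch and state its source, stage and standards. If methods disagree, use the lower mass bound from sedimentation to give an approximate upper bound on multimer count, noting that minor oligomers remain possible. Without these checks, keep the limit in picograms per milliliter.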